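Users of a scanning ion-conductance microscope tend to assume that its pipette hovers equally far above every surface. In fact the gap narrows over strong charge, making a charged support read too low and a neutral coating on it too thick. In general, a measurement with two inputs can make a difference in one look like a difference in the other.

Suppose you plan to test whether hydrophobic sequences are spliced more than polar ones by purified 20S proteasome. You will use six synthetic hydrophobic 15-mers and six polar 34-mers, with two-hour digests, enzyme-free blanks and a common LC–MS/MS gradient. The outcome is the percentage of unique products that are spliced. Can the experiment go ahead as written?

Look for a second input that differs between the groups, since the group it favours will gain unearned credit.

| Role | Microscope | Digest |
|---|---|---|
| Wanted | Thickness | Splicing tendency |
| Recorded | Apparent height | Spliced share |
| Second input | Charge | Length |
| Overrated | Neutral coating | Short hydrophobic peptides |

The last entry must be learned, because counting pairings predicts the reverse. Roughly one in two products retaining a substrate end is spliced, against one in eight internal products, probably because end fragments form more easily. Added interior dilutes them, so hydrophobicity could be credited with an effect of shortness.

Amend the plan first. Match lengths where possible and, since products can be sorted without modelling the error, compare terminal and internal classes separately. Hydrophobic substrates also carry a particular risk of synthesis impurities, which digestion can turn into apparent spliced products absent from blanks. Identify faulty precursors in the stocks, exclude their junctions, and confirm key products using a second, independent synthesis.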